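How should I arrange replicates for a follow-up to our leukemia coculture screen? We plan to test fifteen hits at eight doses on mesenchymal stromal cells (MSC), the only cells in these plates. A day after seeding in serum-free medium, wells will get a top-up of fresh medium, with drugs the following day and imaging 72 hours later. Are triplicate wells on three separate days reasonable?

Best answer: Topping up a living layer with new medium recalls a step that can ruin replicates, because a layer that comes loose gives scattered counts. In coculture screens, leukemia cells added in fresh medium can detach MSC, for unknown reasons, and are better delivered in conditioned medium.

But that problem depends on adding leukemia cells. Your plates have none, and stroma-only wells stay intact. Go ahead with fresh medium and your usual design. Put vehicle controls on every plate, normalize within plates, average the triplicates, and treat the three days as your independent repeats.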